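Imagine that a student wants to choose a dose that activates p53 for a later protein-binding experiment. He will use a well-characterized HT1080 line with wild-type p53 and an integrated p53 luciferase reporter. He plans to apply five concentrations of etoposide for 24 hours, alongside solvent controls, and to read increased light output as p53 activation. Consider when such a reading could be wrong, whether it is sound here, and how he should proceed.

Question 1. When does a rise in this kind of reporter fail to demonstrate p53 activity?

Answer. It fails with intercalators that destabilize nucleosomes. Aclarubicin, CBL0137 and, more weakly, doxorubicin activate the integrated reporter in cells that have no working p53. CBL0137 also raises endogenous target transcripts largely without p53, so a matching qPCR result is no guarantee. Since labs have not all seen the same behavior, someone using such a drug should measure both readouts in matched wild-type and deficient versions of their own cells, and claim dependence only where losing p53 eliminates the response.

Question 2. Which feature of the student's plan decides whether that concern applies?

Answer. The choice of etoposide decides it. Like doxorubicin, it poisons topoisomerase II and breaks DNA, which makes the two easy to group together. However, reporter activation without p53 follows histone eviction, and DNA breaks by themselves do not produce it. The response of this reporter to etoposide in HT1080 cells is already known to require p53. His interpretation is sound, and he has no need to construct a knockout to pick a dose.

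Question 3. How should he run and interpret the experiment?

Answer. He should seed equal numbers of cells in replicate wells and leave some wells with medium alone as blanks. Next, he should add the five etoposide concentrations, keeping the solvent concentration constant across treated and control wells. After 24 hours, he should measure luminescence and viability, subtract the blanks, and normalize the light output to viable cell number. He can then plot the increase over solvent against dose and repeat the experiment on another day. He should read a reproducible rise as p53 activation and take forward the lowest dose that gives a strong signal while leaving enough healthy cells for his binding experiment.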